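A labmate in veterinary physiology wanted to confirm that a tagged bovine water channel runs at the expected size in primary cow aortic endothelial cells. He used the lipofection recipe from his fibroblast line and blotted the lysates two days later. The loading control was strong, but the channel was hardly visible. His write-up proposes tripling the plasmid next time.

Such bands arise only when DNA both enters cells and gets expressed, and endothelial DNA sensing seems to curb the second step through TBK1/IKKε. Tripling the plasmid leaves that brake on. He should start at 2.5 µg per million cells in normal growth medium, adding the kinase inhibitor MRT67307 at 5 µM just ahead of the complexes **and again after rinsing at four hours**. Washout follows at 24 hours and lysis at 48. The roughly four- to fivefold benefit applies to human cells, so he should titrate from zero to 5 µM in his bovine cultures.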